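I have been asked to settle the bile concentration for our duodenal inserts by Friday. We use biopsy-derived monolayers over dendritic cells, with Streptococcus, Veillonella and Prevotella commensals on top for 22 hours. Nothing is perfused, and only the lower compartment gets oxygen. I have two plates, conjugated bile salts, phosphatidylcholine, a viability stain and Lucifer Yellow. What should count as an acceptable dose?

I need to judge doses with everything present. Bile and commensals can each destroy a hypoxic monolayer yet spare it together, so demanding healthy single-ingredient controls could eliminate my best condition. I'll run 0, 2, 4 and 8 mM, at 4:1 with phosphatidylcholine, with and without bacteria. Among combined wells whose viability and leakage match sterile, bile-free hypoxic wells within replicate scatter, I'll take the dose nearest 4 mM, even if its sterile counterpart dies. Support for this protection is limited, so I'll confirm it for each donor.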